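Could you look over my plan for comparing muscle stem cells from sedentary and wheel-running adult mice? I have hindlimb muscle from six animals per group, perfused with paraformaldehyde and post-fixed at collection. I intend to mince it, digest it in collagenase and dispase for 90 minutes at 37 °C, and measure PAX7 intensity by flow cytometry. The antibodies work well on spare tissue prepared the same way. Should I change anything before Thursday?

Go ahead with your 90-minute digestion. Long incubations are a concern with living muscle, where dissociation activates p38 and JNK, pushing stem cells towards activation and death. That calls for inhibiting both kinases from harvest and stopping at about 40 minutes. Your tissue was fixed at collection, so its cells cannot mount that response, and inhibitors would have nothing to prevent. Process both groups side by side, keep staining and cytometer settings identical, and compare median PAX7 intensity with each mouse as one replicate.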